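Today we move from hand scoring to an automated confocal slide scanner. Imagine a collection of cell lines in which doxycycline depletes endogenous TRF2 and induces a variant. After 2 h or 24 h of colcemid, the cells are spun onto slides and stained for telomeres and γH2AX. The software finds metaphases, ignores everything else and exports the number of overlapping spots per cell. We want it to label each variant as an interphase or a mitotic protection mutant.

The usual script would call the two-hour value interphase damage and subtract it from the 24-hour value to get mitotic damage. Hidden in that script is a lag of about four hours before arrested cells expose their telomeres. But the lag depends on TRF2, the very protein we are changing, and one substitution can apparently shorten it. The script could then put the whole early excess in the wrong column, however many metaphases we scan.

So first, set up control cells, knockdown with empty vector, wild-type rescue and every variant, all induced alike.

Second, and this matters most, give every line a slide without colcemid and have the scanner score its interphase nuclei. Keep both arrests, at 100 ng/mL. Per line, aim for at least 45 nuclei, 15 early metaphases and 30 late ones in each of three biological replicates.

Third, make sure the software sees nuclear foci rise with knockdown and fall with wild-type rescue. Otherwise, clean nuclei tell you nothing.

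Fourth, compute variant mean minus wild-type rescue mean for each slide type and replicate. Keep nuclear and spread counts apart, since spots and sister telomeres are resolved differently.

Fifth, read those three differences together. Are the nuclei raised? Then early metaphase foci may be partly carried over. Are the nuclei normal while the two-hour spreads are raised? That indicates accelerated mitotic deprotection, and the old subtraction catches only what accumulates afterward. Is only the last time point raised? Then long arrest is still needed and the old script is reasonable. Compare with control cells too, because abundant wild-type TRF2 suppresses even late foci, and your variant may merely allow the normal response.

Finally, remember that early onset has been inferred from fixed cells and few alleles. Unstaged nuclei could hide a short defect in late G2. If that would change your conclusion, score G2 nuclei separately and add briefer arrests.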